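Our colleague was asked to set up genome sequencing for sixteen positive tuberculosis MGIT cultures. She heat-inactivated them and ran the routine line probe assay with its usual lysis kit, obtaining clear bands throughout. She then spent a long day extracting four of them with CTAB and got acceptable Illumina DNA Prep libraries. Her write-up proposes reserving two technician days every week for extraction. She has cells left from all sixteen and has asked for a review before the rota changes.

Her libraries are sound, but she should try the line probe lysis kit, GenoLyse, before committing those days. It is easily dismissed because alkali denatures DNA and tagmentation acts on duplexes. Nevertheless, its extracts can match CTAB in mapping and depth once precipitated and bead-cleaned. Why enough usable DNA remains is unknown.

She should include the four cultures already extracted, plus some with scant growth, and proceed as follows.

1. Wash the inactivated cells with saline and treat them with DNase to reduce foreign DNA.
2. Run GenoLyse as directed, but lengthen the 95°C step to ten minutes.
3. Centrifuge for ten minutes at 21,000 × g.
4. Add 19 µL of 3 M sodium acetate and 1 mL of cold absolute ethanol to 190 µL of supernatant.
5. Leave it at −20°C for one hour, then centrifuge for ten minutes at 4°C.
6. Wash the pellet with 70% ethanol, dry it and dissolve it in 20 µL of water.
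7. Purify with an equal volume of AMPure XP beads.
8. Screen by PCR for a mycobacterial target near 600 bp, then use Illumina DNA Prep.

She can expect upwards of 100 ng of DNA, and libraries of a few to about 15 ng/µL with fragments around 500–600 bp. Each million 150-base reads should give a median depth of roughly 20×.

The decision should rest on those libraries and on their mapping and depth beside her CTAB ones. A poor A260/230 ratio need not disqualify an extract, and a positive PCR does not guarantee a library. Success would not carry over to another reagent either. Xpert sample buffer can give high yields and still fail, a problem the PCR can reveal early.

Evidence for the shorter route is thin and does not establish a failure rate, so her own results should determine the rota.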